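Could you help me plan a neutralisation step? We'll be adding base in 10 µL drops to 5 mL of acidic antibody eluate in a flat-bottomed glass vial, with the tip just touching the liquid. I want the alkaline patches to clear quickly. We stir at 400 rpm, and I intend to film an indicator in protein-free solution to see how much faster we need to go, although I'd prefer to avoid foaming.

Before turning up the stirrer, try letting the drops fall. In round-bottom flasks holding 5 mL of aqueous ethanol at 400–800 rpm, release from 3.5 cm speeds mixing around five- to eightfold, at least as much as doubling the speed. That benefit isn't established for a flat-bottomed vial, so measure it in yours.

1. Prepare identical 5 mL portions of acidified indicator solution, adjusted so that one drop of base changes the colour completely.
2. Clamp the tip at the surface and film four additions at 400 rpm, using a fresh portion each time.
3. Film four more with the tip 3.5 cm above the liquid, keeping the bore and dispensing rate unchanged.
4. Follow the standard deviation of normalised colour intensity in a fixed patch of the image, and time its 95% approach to the mean of the last ten frames.

If the improvement is larger than the spread among repeats, use the raised tip as long as antibody recovery remains acceptable. Otherwise, compare both heights at 800 rpm. If height fails there too, use the fastest stirring that avoids foam.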